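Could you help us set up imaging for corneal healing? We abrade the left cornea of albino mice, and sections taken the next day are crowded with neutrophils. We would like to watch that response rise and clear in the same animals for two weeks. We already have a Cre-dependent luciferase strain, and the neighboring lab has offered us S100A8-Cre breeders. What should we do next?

Obtain LysM-Cre before expanding that cross. What matters most is whether the injured eye stands out from its surroundings in a live mouse. S100A8-Cre can fail that test in neutrophilic uveitis, perhaps because nearby skin emits light, while LysM-Cre gives usable contrast. Support is sparse and comes from a different eye condition, so check both in corneal injury.

1. Prepare small abraded and sham groups, and image them beforehand and through healing.
2. Inject luciferin from a single batch ten minutes ahead, and cover the ears and snout.
3. Average three or four exposures, initially three minutes each.
4. Subtract right eye flux from left, then divide by that session's flux from the fur atop the head. Background drifts enough that a rise over baseline alone can mislead you.
5. Adopt a line only if this value exceeds baseline and sham and follows flow cytometry.

If live contrast is absent, image cleaned, excised globes. A difference there suggests masking. Describe LysM results as relative myeloid signal, and keep staining to establish the neutrophil contribution.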